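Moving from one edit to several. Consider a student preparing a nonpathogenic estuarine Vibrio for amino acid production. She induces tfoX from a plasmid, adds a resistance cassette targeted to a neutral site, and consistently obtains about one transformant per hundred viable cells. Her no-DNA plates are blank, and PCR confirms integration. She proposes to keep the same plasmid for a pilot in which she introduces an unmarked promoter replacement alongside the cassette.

When tfoX induction yields only rare transformants, the downstream regulator QstR may be limiting, and expressing both is worth trying before nuclease deletion. At one transformant per hundred cells, however, this strain is already highly competent, and extra QstR should offer little.

She should therefore proceed as proposed. She mixes the cassette with the unmarked donor, transforms induced cells, selects for resistance and genotypes the promoter. Dividing the colonies with both changes by all those tested gives the co-transformation frequency, which tells her whether multiplex editing is practical.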